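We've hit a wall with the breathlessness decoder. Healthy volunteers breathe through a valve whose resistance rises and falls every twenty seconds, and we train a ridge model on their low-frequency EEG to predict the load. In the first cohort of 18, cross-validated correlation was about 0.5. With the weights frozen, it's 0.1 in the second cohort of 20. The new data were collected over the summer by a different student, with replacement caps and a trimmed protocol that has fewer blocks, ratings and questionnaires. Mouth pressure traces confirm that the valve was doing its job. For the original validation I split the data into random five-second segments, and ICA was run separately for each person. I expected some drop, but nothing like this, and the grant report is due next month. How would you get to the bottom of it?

I suspect the 0.5 was inflated, because random five-second segments leak slow activity between training and test sets. Revalidate cohort one holding out whole blocks, then whole participants, with scaling and ridge tuning inside the training folds. If it falls to about 0.1, that's your explanation.

If it holds, check which ratings were trimmed. Continuous rating produces load-locked hand and eye movements that the model may have learned. Compare periods with and without rating, or rerun a few volunteers both ways.

Next, train within cohort two. Success suggests a transfer problem, so check channel order, reference, filters and ICA choices. Failure suggests weaker signal or summer sweat drift, so compare noise around 0.05 Hz.

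For the report, give the participant-held-out and frozen results, tested against load traces randomly shifted per block.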